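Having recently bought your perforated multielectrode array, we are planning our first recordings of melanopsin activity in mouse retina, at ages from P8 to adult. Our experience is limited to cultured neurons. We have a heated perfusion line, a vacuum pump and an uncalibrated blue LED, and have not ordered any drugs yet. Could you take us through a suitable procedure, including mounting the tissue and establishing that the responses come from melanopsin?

Record with the ganglion cells against the electrodes, then identify melanopsin by slow responses that survive synaptic blockade. Start around P8, before rods and cones drive ganglion cells appreciably. Order L-AP4, DNQX and D-AP5, plus DHβE for the cholinergic waves in pups.

Dark-adapt the mouse for at least two hours and dissect under dim red or infrared light in bicarbonate-buffered Ames bubbled with 95% oxygen and 5% carbon dioxide. Remove the vitreous thoroughly, as it is the usual cause of poor contact. Flatten a piece on the array, concave side down, and apply just enough suction to hold it, starting around 10 mbar. Your pump needs a fine regulator and a liquid trap. Keep bubbles out from under the array, perfuse at 4 to 6 mL/min and 32 to 34°C, and allow 45 minutes in darkness.

Calibrate the LED at the tissue plane with a borrowed power meter. At 480 nm, 1 µW/cm² is about 2.4 × 10¹² photons/cm²/s. Give 10 to 30 s steps from 10¹¹ to 10¹⁵ photons/cm²/s, dimmest first, about five minutes apart and longer after bright steps. Sample at 20 kHz or more, and run the LED without tissue to identify artefacts.

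Repeat after 20 minutes in 100 µM L-AP4, 100 µM DNQX and 50 µM D-AP5, adding 10 µM DHβE for pups. Fast responses should disappear, leaving a few cells that start firing after hundreds of milliseconds to seconds, respond sooner in brighter light and continue after it ends. They should be far more sensitive to blue than to photon-matched red. The strongest confirmation is losing these responses in Opn4 knockouts under the same blockade.

If you see no spontaneous spikes before adding drugs, check orientation, vitreous and oxygenation. If spikes are healthy but slow responses are absent, allow 20 minutes of darkness and try your brightest step. If cells in older retinas still pause during the light and burst afterwards under blockade, kainate receptors in the OFF pathway may be incompletely blocked. This varies between preparations and may never show on an array, but if you see it, check whether adding the kainate antagonist ACET (1 µM) removes it.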